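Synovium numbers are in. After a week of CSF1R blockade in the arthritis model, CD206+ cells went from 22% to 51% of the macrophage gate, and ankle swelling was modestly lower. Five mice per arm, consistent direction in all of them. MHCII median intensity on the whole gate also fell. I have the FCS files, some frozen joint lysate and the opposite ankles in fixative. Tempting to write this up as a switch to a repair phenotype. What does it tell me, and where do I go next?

It shows a shift in composition, but not yet a switch. Brief CSF1R blockade can deplete subsets unequally. Losing about 73% of CD206-negative macrophages would give that result with no CD206+ cell changing, and could also lower whole-gate MHCII and swelling. Sparing of CD206+ cells varies between labs and may not hold in synovium, so check absolute numbers, as both subsets may have fallen.

- Start with the FCS files. Calculate each subset per joint if you have beads or total counts, and compare MHCII within subsets. Stable CD206+ numbers suggest selective survival, while a rise leaves conversion, proliferation or recruitment open.
- Decalcify the opposite ankles in EDTA, stain for CD68 and CD206 to get densities, and score synovitis and erosion blind.
- Assay the lysate for TNF, IL-1β, IL-6 and IL-10, which reflect the whole joint.

For now, report CD206+ enrichment with modestly reduced swelling. A repair claim needs functional evidence, and conversion needs fate mapping.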